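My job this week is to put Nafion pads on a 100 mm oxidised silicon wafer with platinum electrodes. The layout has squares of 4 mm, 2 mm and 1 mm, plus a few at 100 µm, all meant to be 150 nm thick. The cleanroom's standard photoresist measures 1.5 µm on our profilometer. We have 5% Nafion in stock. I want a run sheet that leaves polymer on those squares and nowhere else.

The choice that matters most is resist height for liftoff. The standard coat looks generous at ten times my film, but the Nafion goes on as a liquid. Wet thickness is roughly dry thickness divided by solids volume fraction, and my working mixture will be about 0.3% by volume. That makes 150 nm / 0.003, or 50 µm.

A 1.5 µm step would remain covered almost until the end of drying, inviting a continuous skin that rips or takes pads with it. A tall wall should break the surface while the liquid can still divide between wells. Here is my sequence.

1. I will open the squares in 15–20 µm of AZ 4620, roughly a hundred times the dry film.
2. I will mix one part stock with five parts isopropanol to get about 0.83% by weight. Alcohol can attack resist, but this mixture has worked with thick layers.
3. I will spin for 3–10 seconds at 750–1000 rpm.
4. I will promote bonding with 20 minutes at 120 °C in the convection oven, expecting about 60–420 nm of film.
5. I will lift off a coupon first, working out solvent, soak time and agitation and confirming that the baked resist still dissolves.
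6. I will measure thickness within its pads, since wells may hold more liquid than a flat wafer, and tune dilution or speed towards 150 nm.
7. I will profile the edges for rims and tally absent or bridged pads before committing the wafer. Bridging calls for less Nafion before any move to thinner resist.

This approach has only one laboratory's experience behind it, with devices of a millimetre and up and no published comparison of resist heights. Thinner resist might work, but I cannot assume so. My 100 µm squares fall outside that experience, so they must be on the coupon.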